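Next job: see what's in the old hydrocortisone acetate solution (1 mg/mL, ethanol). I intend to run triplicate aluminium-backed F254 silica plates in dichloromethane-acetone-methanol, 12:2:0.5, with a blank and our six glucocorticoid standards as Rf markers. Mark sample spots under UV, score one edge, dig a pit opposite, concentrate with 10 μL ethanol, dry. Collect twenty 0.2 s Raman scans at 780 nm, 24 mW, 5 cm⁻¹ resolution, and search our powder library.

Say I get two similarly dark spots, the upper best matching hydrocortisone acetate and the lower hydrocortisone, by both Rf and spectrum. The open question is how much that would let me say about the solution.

One thing to consider is that you are comparing material dried from ethanol on silica with a powder library. Changes in crystal form and hydrogen bonding can broaden bands or move them, particularly the carbonyls. To mislead you, though, those changes would have to make one steroid's whole fingerprint resemble another's, and that wrong steroid would also need the right Rf. Most skeletal bands should move little relative to your 5 cm⁻¹ resolution. Your spectra agree with standards run on the same plate, and the order makes chemical sense, since the acetate is less polar than the free alcohol.

I would also ask whether the analysis could have produced the hydrocortisone. A short run on ordinary silica in this solvent is very unlikely to cleave enough ester to give two similarly dark spots, and conversion during development would tend to leave a streak. The ethanol concentration and laser exposure come after separation, so they cannot explain a second spot already seen under UV. Slow hydrolysis or transfer of the acetyl group to ethanol during storage is much more plausible.

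Spot darkness has its limits. The compounds share the same UV chromophore, so similar spots suggest broadly comparable amounts, but quenching judged by eye is nonlinear and depends on spot size.

You could say with good confidence that the solution contains both hydrocortisone acetate and a substantial amount of hydrocortisone, most likely from deacetylation during storage. It should no longer be used as a 1 mg/mL acetate standard. You could not claim an exact 50:50 ratio, prove that it was pure when prepared, or exclude minor or UV-silent products. If the proportions matter, measure them by calibrated HPLC or densitometry, and otherwise make a fresh solution.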